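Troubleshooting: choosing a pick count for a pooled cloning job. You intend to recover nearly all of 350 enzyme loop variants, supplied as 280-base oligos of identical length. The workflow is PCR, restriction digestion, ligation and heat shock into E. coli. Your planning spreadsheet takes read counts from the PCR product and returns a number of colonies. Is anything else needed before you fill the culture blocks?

The spreadsheet's counts come from before ligation, while your picks come from after it. Design frequencies become less even across that interval, and identical insert length does not prevent it. Treat the spreadsheet's answer as a best case. Real coverage comes in lower by about ten percentage points at the mild end and by close to half the pool at the severe end. In a bad case, even tripling the picks leaves much of the library missing.

Check the transformation as follows.

1. Set aside plates for picking. From other plates of the same transformation, scrape many more colonies than you expect to pick.
2. Prepare plasmid from the scrape. Sequence it and the PCR product, keeping further amplification to a minimum.
3. Downsample both to the same number of reads. Enter any of the 350 variants that you do not detect as zero.
4. Simulate picking from each set of frequencies. Discard the share of picks you expect to carry sequence errors or mixed clones, and count the distinct variants left.
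5. Read the pick count from the colony curve. Leave some margin, because large colonies and high plasmid yields contribute extra reads.

If both curves fall short because the PCR product already lacks required variants, replace the pool. Cloning cannot restore them.

If only the PCR-product curve reaches your target, cloning has skewed the library. The comparison does not tell you why, and the cause of this effect is unknown. There are two things to try, neither with proven success. Start by combining several new ligations and transformations, aiming for independent transformants far in excess of your picks, and repeat steps 1 to 5. If that is insufficient, order the depleted variants as a smaller pool. Fill the blocks when the colony curve meets your target.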